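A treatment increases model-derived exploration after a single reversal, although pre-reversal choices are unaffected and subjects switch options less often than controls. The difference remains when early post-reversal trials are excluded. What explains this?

The likeliest explanation is a stronger habit, or perhaps slow updating, that the model is mislabelling as exploration. Treated subjects keep choosing the formerly rewarded option after the model's values have moved to the new one. Those choices count as exploratory, or force a higher fitted temperature, even though the subjects are repeating themselves. Random exploration would usually increase switching, and would often show before the reversal too.

Excluding early trials doesn't rule this out. Values adapt quickly while habit can linger for dozens of trials, so even after the fitted values cross, habit and exploration both produce choices of the old favourite. Normal initial performance fits as well, because habit and value agree before reversal, making that plateau the cleaner measure of exploration.

The quickest check is to plot each subject's choices and see where the supposedly exploratory ones fall. Long runs on the old option despite losses suggest habit or slow updating. Brief departures after the new option has been learned are more ambiguous, since exploration, lapses and residual habit all produce them. Compute separate rates for choosing the old and the new option when each has the lower value, and report both denominators. Randomness should raise both, although the second rests on few trials. Also compare switching after rewarded and unrewarded trials, and look for a few subjects who never reversed driving the mean.

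Two mechanisms are worth separating. Habit predicts more repetition regardless of outcome, and needs a choice trace, since one-trial stickiness misses slow habits. Start each option's trace H at zero and add η(c − H) after every trial, where c is 1 if chosen and 0 otherwise. Fit the whole session with P(old) = logistic(βΔQ + κΔH), taking value and trace differences as old minus new and estimating η. Higher κ means stronger habit, and lower β more randomness. Weaker learning from negative outcomes predicts mainly reduced lose-shift behaviour, and needs separate learning rates for rewards and omissions, though these alone won't account for habit. A side bias is a third candidate if the stuck subjects all favour one location. Fit these alternatives hierarchically, allowing treatment to affect each parameter, cross-validate them, and see whether the temperature difference survives. Then simulate from each fit, since an adequate model must reproduce both the lower switching and the reversal curve.

One reversal may not distinguish these mechanisms, and the trace is no guaranteed fix, so check recovery by running the whole analysis on simulated groups differing only in habit, then only in randomness. If it is poor, use several reversals next time, ideally with a third option so that returning to the old choice and sampling another look different. For now, I'd report more lower-value choices and reduced switching after reversal without claiming increased exploration.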